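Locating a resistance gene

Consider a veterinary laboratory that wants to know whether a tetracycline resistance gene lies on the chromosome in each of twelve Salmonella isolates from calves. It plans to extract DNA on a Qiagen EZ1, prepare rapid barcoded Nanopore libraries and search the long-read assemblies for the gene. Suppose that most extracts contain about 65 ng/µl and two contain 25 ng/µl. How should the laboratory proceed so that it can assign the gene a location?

The usual approach is to pipette enough extract to supply 400 ng in 7.5 µl, which wrongly treats the liquid around the DNA as inert. Here it would require about 6 µl from most tubes, and more than 2 µl of EZ1 eluate inhibits rapid library preparation. Although this limit comes from experience at the bench and not from a documented comparison, it should govern the setup. A poor library puts closure at risk, and a gene on a short, unplaced contig cannot confidently be called chromosomal or otherwise.

The full mass is not required. About 125 ng of diluted, unpurified DNA can close a Salmonella chromosome using only long reads, and cleaning every extract gives no detectable improvement in depth, read length or closure. This is established for Salmonella Heidelberg with SQK-RBK004 and R9.4.1 flow cells, so it serves as a starting amount with newer chemistry.

First, measure each extract by Qubit and multiply the concentration by 2 µl. The stronger extracts supply 130 ng, and each is prepared by mixing 2 µl with 5.5 µl of water.

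The two weak extracts supply just 50 ng, well below the tested input. Add an equal volume of AMPure beads to each, flick to mix, and wash according to the manufacturer's directions. Air-dry for no more than 20 minutes, elute in 20 µl of water and measure again. Because this DNA is now in water, up to 400 ng may be used in 7.5 µl.

Next, barcode the twelve samples, sequence for 48 hours and assemble with Flye. Where the chromosome remains open, try Canu before interpreting the gene's position.

The laboratory should therefore dilute ten extracts, clean only the two weak ones, and report the gene as chromosomal wherever it falls within the closed chromosome.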